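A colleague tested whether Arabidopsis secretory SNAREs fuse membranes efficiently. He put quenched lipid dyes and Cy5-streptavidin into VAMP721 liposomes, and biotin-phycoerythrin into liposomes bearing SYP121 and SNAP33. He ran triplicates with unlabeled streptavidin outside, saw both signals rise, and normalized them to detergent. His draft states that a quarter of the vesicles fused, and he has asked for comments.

Bulk fusion signals can change substantially according to which partner holds which probes, even with leakage blocked. Triplicates cannot show this. It happens with neuronal SNAREs, but these plant proteins need their own test.

He should put the dyes and Cy5-streptavidin in the SYP121–SNAP33 liposomes and biotin-phycoerythrin in the VAMP721 liposomes. After matching size, protein, lipid and probe loading, he should run both arrangements together and report each. If they differ beyond preparation variability, neither value nor their average gives the fraction fused. If they agree, "a quarter" still needs calibration.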